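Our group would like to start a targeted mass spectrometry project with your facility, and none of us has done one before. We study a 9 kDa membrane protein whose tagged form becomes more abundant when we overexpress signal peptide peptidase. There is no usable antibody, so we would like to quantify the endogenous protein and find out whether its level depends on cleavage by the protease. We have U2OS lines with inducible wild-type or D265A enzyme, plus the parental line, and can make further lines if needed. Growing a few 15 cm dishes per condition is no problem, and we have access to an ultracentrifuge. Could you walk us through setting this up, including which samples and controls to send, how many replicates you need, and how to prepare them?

We would use parallel reaction monitoring on membrane fractions with heavy peptide standards. Cleavage usually lowers substrate levels, so your increase may reflect stabilization by binding. D265A could remove that binding along with catalysis, so also make a line mutated in the conserved PAL motif, keeping both catalytic aspartates. Choose a substitution with normal expression and localization but no cleavage of a known substrate.

1. Send the sequence first. We will choose trypsin or another protease, aiming for two or three unique peptides.

2. Supply pilot membranes from parental cells and cells expressing the tagged protein, to establish detection. A target knockout would confirm specificity.

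3. Then prepare parental, wild-type, D265A and PAL-mutant cells with and without 48 hours of induction, in four independent replicates (32 samples). Start with two 15 cm dishes each, and confirm comparable protease expression.

4. Wash in PBS and homogenize in cold, detergent-free hypotonic buffer with protease inhibitors. Clear at 1,000 g for ten minutes, then pellet at 100,000 g for an hour.

5. Send snap-frozen pellets containing 50 to 100 µg protein on dry ice. We will solubilize in SDS, digest by SP3, add standards and normalize to stable membrane proteins. If detection fails, we can enrich small proteins by Tricine gel.

Compare binding by co-immunoprecipitating the tagged form. If either mutant retains the increase, cleavage is not required. An increase with wild type alone favors catalysis if the mutants still bind, but is inconclusive otherwise. To test endogenous dependence, add an SPP knockout with all three rescues. Demonstrating cleavage requires a fragment, so also blot the tagged form, and check mRNA to exclude increased transcription.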